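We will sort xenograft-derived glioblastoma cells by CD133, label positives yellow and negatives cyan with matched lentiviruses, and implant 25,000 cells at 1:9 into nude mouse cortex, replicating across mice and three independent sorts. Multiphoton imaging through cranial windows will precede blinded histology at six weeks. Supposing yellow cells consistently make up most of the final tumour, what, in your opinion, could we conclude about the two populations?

CD133 sorting was developed on human blood-forming cells, which are readily suspended and all come from one species. It assumes that the negative fraction contains comparable, viable cells lacking the marker. A dissociated xenograft also contains mouse cells and damaged cells, which an antibody to human CD133 will largely leave among the negatives. The cyan input could therefore contain fewer tumour cells than its count suggests.

The starting ratio gives considerable protection, however. There are 2,500 yellow and 22,500 cyan cells, so about 89% of the cyan cells would have to be mouse or nonviable just to make the starting populations equal. Even if half were, yellow would begin at only 18%. Contamination could inflate the apparent advantage, but is unlikely to create a consistent yellow majority across three sorts. A human-specific marker and viability stain on the inoculum would establish the true ratio.

Two-colour comparison also assumes similar detection, which is easier in thin cultures than in brain. Cyan emission is attenuated more with depth, and the two proteins have different multiphoton excitation optima. That could bias live imaging, but counting cells in histological sections largely removes the problem. With matched vectors, selective loss or silencing of nearly nine-tenths of the cyan signal is improbable, and would leave conspicuous unlabelled tumour.

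The supported conclusion is that the CD133-positive fraction and its descendants outgrow the negative fraction in the same brain environment. Moving from 10% to more than 50% implies more than a ninefold greater net contribution per implanted cell, so the positive fraction is enriched for tumour-propagating capacity in this model. The advantage could lie in engraftment, survival or proliferation. It does not require that every positive cell is a stem cell, that yellow descendants remain CD133-positive, or that negative cells cannot form tumours alone.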